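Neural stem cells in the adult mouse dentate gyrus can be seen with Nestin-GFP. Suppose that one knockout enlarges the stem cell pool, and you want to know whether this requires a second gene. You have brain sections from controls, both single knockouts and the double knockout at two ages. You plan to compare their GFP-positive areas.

Start with what produces green pixels. Nestin-GFP labels neural stem and progenitor cells, but also pericytes and oligodendrocyte precursors. Ignoring overlap, the areas add:

GFP area = stem cell area + other labelled area.

A difference in the total measures stem cells only if the last term stays constant, and a mutation can change both terms. Extra pericytes could therefore conceal a loss of stem cells, making the second gene seem dispensable.

One total cannot determine two unknowns, so you need more observations. First, locate each green cell in single optical sections, separating radial cells of the subgranular zone from cells hugging vessels. Because vessels run through that zone, position is insufficient. Require Sox2 and a GFAP-positive radial process for stem cells, and identify pericytes with PDGFRβ and oligodendrocyte lineage cells with Olig2. Next, compare ages, since signal that arrives late in only one genotype suggests another source.

Judge the genetic interaction from verified stem cell counts. Substitution is only a possibility in these mice, and the separate counts will show whether it occurs.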